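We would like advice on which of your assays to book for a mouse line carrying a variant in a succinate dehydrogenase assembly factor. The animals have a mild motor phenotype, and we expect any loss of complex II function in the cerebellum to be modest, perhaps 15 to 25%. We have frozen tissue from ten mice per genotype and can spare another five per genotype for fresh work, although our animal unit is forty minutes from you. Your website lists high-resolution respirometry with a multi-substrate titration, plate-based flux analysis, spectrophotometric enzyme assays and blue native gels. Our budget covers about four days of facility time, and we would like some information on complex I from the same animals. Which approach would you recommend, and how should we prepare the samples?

I would book the spectrophotometric assays on your frozen tissue, measuring complex II, complex I and citrate synthase in all twenty animals. They measure the enzymes directly, whereas spare capacity can hide a modest defect in respirometry or plate-based flux. With a typical between-animal variation of 10 to 15%, ten per genotype gives you a good chance of detecting a 20% loss, although 15% would be borderline.

Allow half a day for a pilot on spare tissue, two days for the assays and the remainder for blue native gels on about four animals per genotype. The gels can show whether assembled complex II is depleted, but will not reliably quantify such a small change. An SDHA and SDHB western blot in your own lab would be a useful addition, since assembly defects often lower SDHB.

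Please send the tissue unhomogenised on dry ice, in coded tubes, keeping it at -80 °C until then. Ideally, provide 20 to 30 mg for the enzymes and 15 to 20 mg for gels, split without thawing. Use the same cerebellar region throughout, match for age, sex and storage time, and tell us about any previous thaws.

We would homogenise in cold sucrose buffer and assay in triplicate, with both genotypes in every batch. Complex II is measured as malonate-sensitive DCPIP reduction at 600 nm, after ten minutes at 37 °C with 20 mM succinate. That preincubation matters because bound oxaloacetate can mimic or mask a defect of this size. Complex I is measured as rotenone-sensitive NADH oxidation at 340 nm, and both are normalised to citrate synthase and protein.

Keep the extra mice for follow-up respirometry if you need to show an effect on coupled respiration. Forty minutes is workable with tissue in ice-cold preservation buffer, run the same day. We would start that titration with 10 mM glutamate and 2 mM malate and leave out α-ketoglutarate. In brain mitochondria it can suppress the later succinate rate despite rotenone and hide a modest deficit, probably by favouring oxaloacetate formation, whereas glutamate helps remove oxaloacetate. If the homogenates look normal, use those mice for SDH histochemistry instead, because a loss confined to Purkinje cells would be diluted in whole cerebellum.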